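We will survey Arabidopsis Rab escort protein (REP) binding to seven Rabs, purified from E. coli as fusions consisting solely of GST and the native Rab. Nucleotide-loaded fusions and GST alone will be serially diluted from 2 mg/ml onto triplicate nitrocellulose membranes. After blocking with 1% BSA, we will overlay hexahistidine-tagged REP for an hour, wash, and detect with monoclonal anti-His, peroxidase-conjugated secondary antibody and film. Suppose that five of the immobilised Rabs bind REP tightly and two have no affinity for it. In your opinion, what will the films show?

Let's work backwards from the film. It darkens wherever peroxidase sits, which should mean wherever anti-His has found REP. What would we see if no REP bound at all?

The antibody could conceivably recognise the spotted proteins directly. But our fusions contain only GST and native Rab, so they have no hexahistidine tag. To mislead us, a monoclonal would need a chance cross-reaction approaching the signal from its real epitope, which is unlikely. Any reaction with GST would also appear in the GST-only row. A membrane without REP would cheaply confirm this.

We might also get some REP sticking to the densest spots, since 2 mg/ml is a heavy load. That should be faint and fade quickly on dilution, and GST alone shows us roughly its size. Could true binding be hidden? Some Rab will unfold on nitrocellulose, but native spotting generally leaves plenty functional, and tight complexes should survive washing.

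So we expect five rows of clear spots that weaken with dilution, perhaps saturating the film at the top. The two non-binding Rabs and GST alone should be blank or show only faint background at the highest loads.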